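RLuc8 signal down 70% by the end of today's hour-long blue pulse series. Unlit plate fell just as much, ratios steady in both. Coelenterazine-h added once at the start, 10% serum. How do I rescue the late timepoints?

You're almost certainly running out of substrate, so switch to a slow-release one or top up during the run. Coelenterazine-h is consumed by the enzyme and also oxidises in warm medium, faster with serum. The matching fall in the unlit plate clears the blue pulses.

Today's late timepoints are probably usable, since the ratios held steady. Subtract background from each channel before taking the ratio, and compare with the unlit plate at the same time. Keep points where both channels remain well above background, roughly tenfold being comfortable. With 30% of the photons left, expect nearly twice the relative shot noise, and average neighbouring reads if the kinetics allow.

For the next run, I'd use EnduRen, a protected coelenterazine that cellular esterases release gradually. Load at 30 to 60 µM for at least 90 minutes at 37 °C in the dark. It works in 10% serum and lasts for hours, but is dimmer than fresh coelenterazine-h, so check counts in a few wells first and lengthen the integration if necessary.

The cheaper option is to keep coelenterazine-h at about 5 µM and read in phenol red-free, HEPES-buffered medium or HBSS with 0 to 1% serum. Let the cells settle in it for 30 to 60 minutes, and check that lowering serum doesn't change your response. If the signal still fades, add another 2.5 to 5 µM every 20 to 30 minutes, between pulses and identically on both plates. Dilute each addition freshly, because it also decays in the tube, and allow a few minutes before trusting the ratio again.

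To confirm the cause, add fresh substrate to one faded well. A prompt rebound settles it, while little recovery would make me check cell health and pH, especially in bicarbonate medium outside CO2. If top-ups disturb the traces, give parallel wells the same pulse series and add substrate to each set five minutes before its reading window.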